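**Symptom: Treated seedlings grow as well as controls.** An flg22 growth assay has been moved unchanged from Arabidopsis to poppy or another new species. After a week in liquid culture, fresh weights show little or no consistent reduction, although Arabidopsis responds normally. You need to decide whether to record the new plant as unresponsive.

**Likely cause:** The customary 1% sucrose can conceal the response in poppy. Arabidopsis is inhibited even with sugar present, so that control verifies only your peptide.

**Remedy:** Leave sucrose out of the poppy treatment medium. Before blaming species or genotype, test mock and flg22 at both 0% and 1% sucrose, keeping MS strength and medium replacement the same. Adopt the medium that gives healthy controls and repeatable inhibition.

**Limits:** The evidence is slim and comes from poppy, so let this comparison decide the medium for any other species.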